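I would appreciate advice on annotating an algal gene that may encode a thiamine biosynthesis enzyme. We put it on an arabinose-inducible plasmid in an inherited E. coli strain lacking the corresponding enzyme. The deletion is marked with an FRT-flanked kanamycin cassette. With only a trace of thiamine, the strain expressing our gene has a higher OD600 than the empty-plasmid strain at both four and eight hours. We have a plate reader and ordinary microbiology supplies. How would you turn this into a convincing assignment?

I would begin by finding out whether your gene improves growth or your empty plasmid worsens it. Both would give those readings. The second possibility is real in E. coli GR536, which carries ϕ80 as a prophage. Intact pBAD30 drives early lysis there, while cloning-site disruption or removal of the host's resistance cassettes reduces it. Other plasmids need not do this, and the cause is unknown, so treat it as something to check.

The decisive experiment is a single plate holding five strains: your two, the mutant with no plasmid, one with an unrelated insert, and one with a catalytically dead version of your enzyme. Leave the plasmid's antibiotic out of the plasmid-free wells. If the three additions keep up with your candidate, you probably have no rescue.

Have the reader measure about ten times an hour from inoculation onward. On linear axes, look for a shoulder or decline while OD600 is still under roughly 0.25. Your two time points could easily miss lysis followed by recovery. Fill half the plate with thiamine-rich medium, where a vitamin shortage should vanish but vector-related lysis may persist.

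Next, sample cultures around any shoulder. Use part for colony counts, since phage yield alone does not tell you how many cells survive. Centrifuge the rest, dilute the supernatant in tenfold steps, and spot it on a soft-agar overlay of susceptible E. coli. Plaque count times fold dilution, divided by the spotted volume in millilitres, gives plaque-forming units per millilitre. Plaques that disappear on an otherwise identical ΔfhuA strain are consistent with ϕ80, and a genome sequence can settle the identity.

If the empty plasmid passes, keep it. Otherwise, remove the kanamycin cassette with FLP and make the dead enzyme your reference. A prophage would survive both changes, so confirm that this reference follows the plasmid-free curve without dipping.

You can claim complementation once the active gene outgrows the verified controls specifically under thiamine limitation. An enzyme assay would then establish the reaction itself.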